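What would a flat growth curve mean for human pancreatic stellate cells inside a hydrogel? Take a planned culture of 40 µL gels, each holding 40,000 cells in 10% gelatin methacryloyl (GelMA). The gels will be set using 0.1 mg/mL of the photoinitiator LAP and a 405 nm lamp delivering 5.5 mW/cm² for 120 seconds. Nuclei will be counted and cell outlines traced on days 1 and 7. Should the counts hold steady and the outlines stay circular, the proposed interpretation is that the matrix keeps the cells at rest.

Give the cells two hours in 5 mM N-acetylcysteine (NAC), an antioxidant, before they meet the gel mixture. The need for this follows from how the counts arise.

Light dose equals intensity multiplied by time, so each gel receives 5.5 × 120 = 660 mJ/cm². With this much LAP, 330 mJ/cm² already stops pancreatic stellate cell growth in the absence of gel. Curing doses also kill, although neither LAP nor light does this alone.

Next, a nuclear count adds together healthy cells, living but injured cells, and dead cells still trapped in the matrix. All three can look round. A steady count of round cells therefore fits extensive damage just as well as rest.

Since the injury starts with curing, it makes sense to protect the cells beforehand. Radicals are the suspected agent, but longer-lasting products of illuminated LAP could also explain it. The procedure works without settling that question.

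1. Dissolve NAC in water to 163 mg/mL (1 M), adjusting to pH 7 with sodium hydroxide.
2. Add 50 µL per 10 mL of medium and incubate the cells for two hours at 37 °C. Stay at this 5 mM dose, because 25 mM restores growth less well.
3. Rinse three times in phosphate-buffered saline, then lift and pellet the cells.
4. Take them up at one million per mL in complete medium with 10% GelMA and 0.1 mg/mL LAP.
5. Apply the planned exposure promptly, and culture in normal medium.

The gel still sets, and the cells branch into networks within a week. Protection is partial: for human cells exposed without gel, expect roughly 70% alive at a week instead of about half.

Finally, separate the parts of the count. Stain pretreated and untreated gels for live and dead cells on both days, and compare live numbers and outlines to reveal survivors that are failing to grow. Draw the growth curve from living cells in the pretreated gels.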